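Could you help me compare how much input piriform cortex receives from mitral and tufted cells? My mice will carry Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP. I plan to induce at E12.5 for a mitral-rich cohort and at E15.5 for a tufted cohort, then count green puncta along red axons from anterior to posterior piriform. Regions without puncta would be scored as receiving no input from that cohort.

Establish that you can see mitral axons first. This reporter barely shows them while labeling external tufted cells brightly, so your scoring would erase real mitral input. If the cause is transgene silencing, staining is unlikely to rescue the comparison.

Repeat both inductions with antibody-stained ROSA26-TRE-mGFP, using identical drivers and doses. Your E12.5 group doubles as the positive control and should show abundant mitral axons. Compare the reporters in matched piriform regions. Since mGFP traces axons without specifically marking synapses, compare axonal territories now, and postpone the synapse ratio until you have a synaptic label that displays mitral terminals.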